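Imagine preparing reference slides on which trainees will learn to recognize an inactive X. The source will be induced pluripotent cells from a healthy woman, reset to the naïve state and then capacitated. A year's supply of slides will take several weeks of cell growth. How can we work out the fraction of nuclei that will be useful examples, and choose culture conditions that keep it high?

Each slide samples the culture on the day of fixation, so its quality depends on both restoration and subsequent loss.

1. Stain for H3K27me3 and probe for XIST. Among N nuclei, let B have both domain and cloud, and L have neither. The useful fraction is f = B/N, and erosion is L/N. XACT enters neither count, because it can remain alongside both marks.
2. Assume, purely for planning, a constant net loss rate k. Then f(t) = f(0)exp(−kt), whatever causes the loss.
3. A high f therefore requires a short time and a small k. Continuing Wnt inhibition with XAF (XAV939, Activin A and FGF2) sounds protective, yet chemically reset H9-EOS cells lose the marks faster there than in E8, with XIST gone by about seven weeks.
4. This donor's rates may differ. Before relying on long growth, compare f with baseline at three and seven weeks in E8 and in a small, identically passaged XAF culture from the same batch.

Start production in E8, fix the slides early, and label each lot with its measured f.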